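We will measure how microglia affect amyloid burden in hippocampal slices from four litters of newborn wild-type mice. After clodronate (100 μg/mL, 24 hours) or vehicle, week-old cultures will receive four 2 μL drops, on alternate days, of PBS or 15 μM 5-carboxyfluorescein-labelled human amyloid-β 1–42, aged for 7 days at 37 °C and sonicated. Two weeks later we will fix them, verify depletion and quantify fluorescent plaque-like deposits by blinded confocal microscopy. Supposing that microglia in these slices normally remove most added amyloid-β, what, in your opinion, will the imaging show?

The microscope will report fluorescein, so I first ask whether the label could create the deposits. It can alter aggregation rates and fibril shape, but unlabelled amyloid-β 1–42 also aggregates readily after a week at 37 °C, and both groups receive the same material. To erase the contrast, the dye would have to largely prevent microglial uptake, which is unlikely.

What else could glow? Debris from killed microglia can autofluoresce, but the clodronate-plus-PBS slices will reveal that background. Engulfed peptide can also shine once fixation removes lysosomal acidity, although it should form small intracellular puncta that I could distinguish from larger deposits using the microglial stain. If microglia cleared nothing, I would expect similar deposits in both peptide-treated groups after allowing for background.

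Given that they remove most of the peptide, I expect clearly more fluorescent plaque-like deposits, covering more area, in the depleted slices. Vehicle-treated slices given peptide should show few deposits, with some residual fluorescence inside microglia, and both PBS groups should show essentially none. With depletion verified, I would read this as microglia limiting the accumulation of added amyloid.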